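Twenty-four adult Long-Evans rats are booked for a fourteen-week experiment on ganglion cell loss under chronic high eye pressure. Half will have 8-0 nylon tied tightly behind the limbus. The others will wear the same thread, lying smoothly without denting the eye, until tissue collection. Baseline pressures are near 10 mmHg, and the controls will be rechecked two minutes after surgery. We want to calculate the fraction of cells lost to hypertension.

Tie the shams very loosely, leaving visible gaps above the conjunctiva after the final throw. The reason follows from the counts. If hypertension removes a fraction h from treated retinas and c from controls, apparent loss is 1 − (1 − h)/(1 − c), so any control damage understates h. Flat loops can cause such damage, roughly doubling pressure within three to five weeks, even in adults that read normally after surgery. Some loose loops fail too, so measure weekly, require beforehand that at least 80% of each sham's readings fall below 20 mmHg, and report exclusions.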